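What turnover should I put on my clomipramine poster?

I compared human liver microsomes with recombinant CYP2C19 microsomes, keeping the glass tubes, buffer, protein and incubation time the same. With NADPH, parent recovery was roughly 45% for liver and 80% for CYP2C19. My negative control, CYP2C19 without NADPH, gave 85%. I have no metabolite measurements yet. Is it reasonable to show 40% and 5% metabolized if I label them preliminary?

**Accepted answer:** The 40% would credit liver enzymes with a loss they may have played no part in. You do not know whether liver tubes without NADPH would return 85% or 45%. Preparations can differ that widely in non-metabolic loss of a hydrophobic drug, even under conditions as carefully matched as yours. Calling the number preliminary does not help when all of it could be background.

Put "45% parent recovered; fraction metabolized undetermined" on the poster. The CYP2C19 difference has a proper control, but call it unresolved if five points is within your replicate spread.

To get a liver value, rerun both preparations with and without NADPH, including time-zero samples, a microsome-free blank and non-expressing host microsomes with NADPH. Express recoveries as percentages of starting drug, then subtract each preparation's plus-NADPH value from its own minus-NADPH value. If background or scatter competes with the signal, follow early desmethylclomipramine formation, checking your stock for that impurity.

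How often backgrounds diverge is poorly established, so let those paired tubes decide for clomipramine.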